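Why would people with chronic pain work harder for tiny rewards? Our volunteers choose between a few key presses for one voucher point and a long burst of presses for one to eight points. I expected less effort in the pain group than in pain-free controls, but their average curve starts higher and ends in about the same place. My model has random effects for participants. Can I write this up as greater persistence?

That write-up could credit the whole group with the behavior of a few people who pick the long burst on every trial. They raise the low-reward average and can conceal reduced high-reward effort in everyone else. Normal random effects may not absorb them.

In psychiatric samples, such responders can be roughly three times as frequent in patients as in controls. Labs disagree, and the pattern may not extend to pain, so look for yourself.

Plot individual choices by reward. Count always-hard and always-easy responders separately in each group, and compare frequencies with Fisher's exact test. Then run your model with and without them, saying which analysis is primary and that this check came afterward. Report both sets of group contrasts and confidence intervals, at each reward and for high minus low.

Dropping people for their choices shifts the means by itself, so the second fit is not automatically the truth. If the answers differ, present both the frequency of inflexibility and the comparison among flexible participants. Avoid "persistence," since they might just be following a simple rule.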